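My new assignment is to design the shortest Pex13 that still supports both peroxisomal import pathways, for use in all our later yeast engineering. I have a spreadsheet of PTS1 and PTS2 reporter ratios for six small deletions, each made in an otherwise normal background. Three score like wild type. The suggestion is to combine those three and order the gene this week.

The design assumes those three segments do nothing, but the spreadsheet only shows that cargo arrives when cells have their full supply of Pex7. Extra carrier and ongoing synthesis could be covering for a broken return route. I might build that fault into every future strain.

Before ordering, I'll put a tetracycline-responsive riboswitch ahead of the PEX7 start codon in wild type and the three candidates. I want about tenfold less protein, similar across strains by immunoblot, with wild type still importing properly. That figure has little evidence behind it, so I'll back off if wild type struggles. Then I'll remeasure both ratios. Any segment whose loss lowers PTS2 import while sparing PTS1 stays in the gene.

I also want to see where Pex7 sits without depletion. I'll clear lysates at 2,000g, spin at 20,000g, and calculate pellet over total. An excess that depends on Pex18 and Pex21 would suggest trapping, which is another reason to keep a segment.

Only deletions that pass both checks will be combined, and the combined construct will face the same tests.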